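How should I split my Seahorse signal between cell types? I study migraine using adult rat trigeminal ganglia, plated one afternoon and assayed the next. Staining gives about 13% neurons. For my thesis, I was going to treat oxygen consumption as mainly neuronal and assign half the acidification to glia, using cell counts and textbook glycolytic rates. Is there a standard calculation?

Measure the split, because borrowed glycolytic rates can give glia far too much credit. In day-old adult rat dorsal root ganglion cultures, non-neuronal cells can barely register on either channel despite their numbers, likely because the neurons dwarf them. That rests on little evidence, and trigeminal tissue needs its own test.

Take advantage of adhesion. Plate duplicate sets of wells without laminin or polylysine, and shortly afterward wash one set repeatedly with medium. Neurons mostly float away, whereas the other cells cling to plastic. Optimize the wait and washes by staining. Next day, assay both sets together with the same injections, then count with NeuN and DAPI to make sure you removed neurons without emptying the wells.

Your estimate is R/K, where R is the washed rate divided by the mixed rate after background subtraction, and K is the washed non-neuronal count divided by the mixed non-neuronal count. Calculate it for each channel, before and during stimulation. Any remaining neurons will raise it.

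If it is too small to explain your effect, you needn't purify. If not, enrich or report whole-culture rates.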